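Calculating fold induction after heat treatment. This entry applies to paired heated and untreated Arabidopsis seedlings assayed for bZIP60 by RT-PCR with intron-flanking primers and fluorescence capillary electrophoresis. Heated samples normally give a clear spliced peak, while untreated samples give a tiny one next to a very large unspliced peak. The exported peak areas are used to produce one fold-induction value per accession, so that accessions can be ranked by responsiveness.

1. Run genomic DNA replicates alongside, matching unspliced input and PCR conditions. Unspliced bZIP60 can generate a spliced-size artifact that may be your entire denominator.
2. If the unspliced signal saturates, convert spliced areas to copies per microgram with a spliced RNA standard curve, because percentages would be inflated.
3. Subtract the genomic background, in matching units, from both treatments.
4. Calculate fold induction only when untreated signals exceed the background mean by three standard deviations. Otherwise, rank accessions by corrected heated values, since dividing by an undetected baseline is meaningless.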